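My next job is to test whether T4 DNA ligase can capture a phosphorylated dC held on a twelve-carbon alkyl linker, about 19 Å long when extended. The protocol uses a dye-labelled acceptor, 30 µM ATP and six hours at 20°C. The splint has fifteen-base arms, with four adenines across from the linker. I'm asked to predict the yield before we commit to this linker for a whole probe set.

Sketching it out, I see two paths between the same anchor points, one supple and one fairly rigid. If the rigid path is the longer, it has to crumple before the supple one can arrive. When crumpling is costly, the ends will meet only occasionally.

My supple path is the alkyl chain. Taking 0.79 of its extended length gives a working span near 15 Å. Four stacked adenines come to about 26 Å. Across hexaethylene glycol, which is longer, they allow only about a fifth to ligate, probably because stacking stops them bulging out. I suspect I would get less still, though a greasy chain may behave differently and I can't give a number. We might then abandon a usable linker because of its splint.

For a fair test, the unpaired bases must be within reach or able to loop away. Two thymidines are best for hexaethylene glycol, and my estimate falls between one base, at 13 Å, and two, at about 19 Å. I'll order splints with one, two and three thymidines and run them beside the original, using 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. If I'm right, a gel time course should show the adenine reaction lagging. I'll judge the linker by its best splint.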